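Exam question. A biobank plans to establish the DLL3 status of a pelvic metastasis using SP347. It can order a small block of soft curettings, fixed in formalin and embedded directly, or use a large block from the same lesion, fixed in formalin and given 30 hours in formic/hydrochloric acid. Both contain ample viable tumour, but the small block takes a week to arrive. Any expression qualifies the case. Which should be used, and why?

Model answer. The important difference is that one sample undergoes severe chemical processing before it is tested. A yes-or-no threshold seems to make that tolerable, since a positive obtained despite damage looks especially secure. That argument holds only if damage can never create signal, which cannot be taken for granted.

Here the processing is strong-acid decalcification, and the low threshold makes matters worse. A little spurious staining would admit a negative tumour to the positive collection, while loss of signal could exclude a weak expresser.

Both errors are possible with SP347. Formic/hydrochloric acid for 24–48 hours reduces true staining, which is typically granular and cytoplasmic, and can produce membranous staining in negative cells despite prior fixation. This is an unexplained observation in cell lines, with no known rate in tissue. The biobank should wait for the curettings and assign status from fresh sections of them. If the large block is stained meanwhile and shows membranes alone, it should be reported as "indeterminate, possible decalcification artefact" and withheld from the positive set until the curettings have been read.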